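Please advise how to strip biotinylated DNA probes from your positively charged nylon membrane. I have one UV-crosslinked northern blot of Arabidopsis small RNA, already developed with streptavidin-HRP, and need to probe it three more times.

I would strip it with hot SDS, which removes short DNA probes well while leaving most of the crosslinked RNA in place. Avoid the NaOH protocols meant for Southerns, because alkali degrades RNA.

1. Keep the membrane wet, since drying makes the probe much harder to remove. Rinse off the substrate in RNase-free water or 2x SSC.
2. Heat about 200 ml of 0.1x SSC with 0.5% SDS to 85 to 90 °C. Pour it over the membrane and rock for 15 minutes in a covered dish, then repeat with fresh hot solution. This also inactivates the HRP.
3. Rinse for 5 minutes in 2x SSC at room temperature.
4. Check the strip by blocking, adding streptavidin-HRP, washing and developing for your longest expected exposure. Substrate alone will miss any biotinylated probe left behind.
5. If it is blank, wash in 2x SSC with 0.1% SDS, prehybridize as usual and add the next probe.

If bands remain, incubate in 50% formamide, 2x SSC and 1% SDS at 65 °C for an hour, handling it in the hood, then rinse and check again. This is also a good option for LNA-containing or long probes, which bind more tightly. If a band survives that too, record its position and use the blot only for targets that run well clear of it.

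Three more rounds is realistic, but expect some signal loss with each strip. Probe the least abundant small RNA next and leave U6 or your other loading control until last. U6 runs at about 100 nucleotides, far from the 21 to 24 nucleotide species, so you can skip the strip before it. The stripping check matters most between small RNAs of similar size, where a leftover band would look like a real result.

Between rounds, store the membrane sealed in plastic with a little 2x SSC at 4 °C, and clip one corner to help align the images.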